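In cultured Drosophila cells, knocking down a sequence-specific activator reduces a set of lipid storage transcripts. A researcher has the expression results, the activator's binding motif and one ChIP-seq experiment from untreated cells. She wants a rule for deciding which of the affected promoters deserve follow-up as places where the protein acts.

A peak requires occupancy followed by successful capture. Let p be the occupied fraction of responsive, motif-bearing promoters and m the miss rate. Ignoring false peaks, blanks comprise missed promoters, pm, and empty ones, 1 − p. Therefore:

P(occupied | no peak) = pm/(pm + 1 − p).

Illustratively, p = 3/4 and m = 1/3 give one half. Her own m is unknown and needs estimating from independently established targets. Additional ChIP can reduce it, but shared capture failures persist. She should therefore keep peakless genes with proximal motifs as candidates until motif mutation or UV footprinting tests them without crosslinking or antibodies.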